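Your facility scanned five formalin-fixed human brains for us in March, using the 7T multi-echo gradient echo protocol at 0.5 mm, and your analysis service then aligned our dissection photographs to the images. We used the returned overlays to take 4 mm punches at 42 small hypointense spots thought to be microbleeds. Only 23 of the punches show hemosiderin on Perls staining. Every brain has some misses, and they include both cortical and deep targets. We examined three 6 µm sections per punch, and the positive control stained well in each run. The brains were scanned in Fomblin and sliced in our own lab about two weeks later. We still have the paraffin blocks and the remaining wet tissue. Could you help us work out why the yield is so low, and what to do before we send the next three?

The likeliest explanation is that the sections missed the lesions. Three sections sample only 18 µm, and blooming at 7T makes microbleeds look larger than they are, so some may still be in your blocks. Your controls make staining failure unlikely.

I'd consider these causes, in order:

- The lesion lies deeper in the block. Section at 100 µm steps with paired H&E and Perls, keeping the intervening ribbons. H&E also catches fresh bleeds, which can be Perls negative.
- The punch missed. A 4 mm punch tolerates only 2 mm of lateral error, and a spot on an overlay may lie well below the slab face. Our alignment could have contributed, so it needs checking against nearby landmarks. A flat cut can curve by several millimeters in the MRI, and the hemispheres may slide front to back during slicing. If depths are off, we should refit in-plane and through-plane displacements together, masking each hemisphere in 3D and blending the fits if the sides disagree.
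- The spot was a mimic. Trapped air and blood remaining in vessels both appear dark, even in Fomblin. Review all echoes in three planes, excluding tubular structures and spots on sulcal or ventricular surfaces.

Please send us the 42 target IDs with their results, slab thicknesses and any photographs taken after punching, so we can compare hits and misses for size, depth and alignment. Meanwhile, step through six negative blocks, mixing cortical and deep targets, and continue with the other 13 if lesions appear.

The most direct test is to rescan the punched slabs, with the holes filled with fluid and free of bubbles. A spot that persists beside or beneath a hole was missed. One that has vanished was either removed in the punch or was air, which sectioning should help distinguish. Missed lesions can then be resampled.

Please hold the next three brains until those checks are done. For those, release trapped air by gentle rotation in Fomblin, with particular attention to the ventricles, then cut 5 mm slabs in a guide and photograph both faces with a scale. I'd rescan the slabs containing targets and take 10 to 15 mm blocks, inking the face from which lesion depth was measured.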